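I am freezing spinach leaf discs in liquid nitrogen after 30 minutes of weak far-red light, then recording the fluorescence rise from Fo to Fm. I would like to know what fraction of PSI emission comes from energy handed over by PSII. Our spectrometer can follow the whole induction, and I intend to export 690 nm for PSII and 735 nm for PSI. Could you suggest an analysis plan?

Export the whole spectrum, because direct PSII emission at 735 nm mimics transfer. Its long tail outlasts the PSI band, so contamination is lowest near 750 nm and climbs again beyond.

Calculate R = Fv/Fm at 690 nm and every 10 nm across 730–780 nm. Over the latter range, fit R(λ) = γR690 + (1 − γ)RI, with PSII's share γ = (a + bλ)/Fm(λ), for a, b and pure PSI's ratio RI. At the wavelength where R is lowest, your fraction is (R/R690 − γ)/(1 − γ). Since γ is only fitted, also show results for γ = 0–0.20.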